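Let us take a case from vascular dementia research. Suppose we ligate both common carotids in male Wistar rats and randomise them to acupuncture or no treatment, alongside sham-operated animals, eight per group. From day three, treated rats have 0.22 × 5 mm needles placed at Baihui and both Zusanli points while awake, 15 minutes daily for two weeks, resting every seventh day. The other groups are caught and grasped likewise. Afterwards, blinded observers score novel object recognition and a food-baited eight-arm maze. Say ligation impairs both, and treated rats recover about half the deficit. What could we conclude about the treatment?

From the rat's perspective, each session brings capture, a grasp, three pricks and fifteen minutes with needles in place. Growing used to people could make it explore and take bait more readily, mimicking better memory. However, the comparison rats are also caught and grasped, so familiarity with handling is unlikely to explain half the deficit.

The pricks add arousal, which can strengthen memory when it occurs close to learning. That surge fades over minutes to hours, though, and probably shrinks with repetition. Training and testing follow the course, so the rat should meet the objects and maze after it has passed. A lasting response to repeated needling remains possible, but that would be an effect of the treatment, whether or not it depends on these locations.

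The reasonable conclusion is that this needling regimen partly improves memory performance in chronically hypoperfused male rats, beyond the effect of handling. Agreement between a spontaneous task and a food-motivated one supports that reading, although the size of the recovery is approximate. Whether Baihui and Zusanli work better than other sites is a separate question, requiring a group needled at non-acupoints.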